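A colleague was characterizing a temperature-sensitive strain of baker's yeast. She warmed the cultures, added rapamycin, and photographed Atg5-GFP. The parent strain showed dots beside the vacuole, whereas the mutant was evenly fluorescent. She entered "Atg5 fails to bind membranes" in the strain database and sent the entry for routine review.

The entry should read "no detectable Atg5 puncta," because thinly distributed membrane-bound protein gives the same picture as free protein. Repeat the warming and rapamycin treatment in both strains, lyse without detergent, and sediment the membranes. Compare Atg5 in total, soluble and pellet samples, correcting pellets with a yeast membrane marker. Assay Atg8 lipidation separately on a urea gel. Less pelleted Atg5 with an unchanged total would support her description. Equal or greater amounts with less Atg8–PE would suggest a later block, provided flotation excludes heat-induced aggregates.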